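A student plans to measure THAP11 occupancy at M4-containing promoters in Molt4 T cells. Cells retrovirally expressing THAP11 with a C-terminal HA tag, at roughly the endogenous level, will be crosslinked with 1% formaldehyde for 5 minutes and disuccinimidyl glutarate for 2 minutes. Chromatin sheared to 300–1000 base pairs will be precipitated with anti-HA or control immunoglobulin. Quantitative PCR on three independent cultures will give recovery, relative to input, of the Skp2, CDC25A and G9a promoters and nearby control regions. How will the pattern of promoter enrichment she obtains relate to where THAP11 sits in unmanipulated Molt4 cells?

My first question is whether the tag could change where THAP11 binds. Sequence recognition comes from the THAP zinc finger at the N-terminus, while HA adds only nine residues at the opposite end. The coiled coil used for dimerisation lies nearer the tag, but a short terminal peptide is unlikely to disrupt it or the internal HCF-1 binding motif. To give a misleading pattern, the tag would have to redirect the protein or weaken binding at some promoters much more than at others, and I see no reason to expect that. A modest general loss of affinity would mainly lower the signal.

Next I wonder about dose, because excess transcription factor can spill onto weak sites. Expression near the endogenous level means roughly doubling total THAP11 at most, which is unlikely to create strong new sites. Tagged and native protein will share the existing ones, lowering absolute recovery without much changing the pattern.

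I therefore expect her enrichment pattern to reflect where THAP11 sits in unmanipulated Molt4 cells. Promoters among Skp2, CDC25A and G9a that are enriched over both control immunoglobulin and nearby regions can reasonably be read as native targets. With fragments of 300–1000 base pairs, the control regions should lie a couple of kilobases away, and the signal will place THAP11 at the promoter, directly or through partners, without pinpointing the M4 motif. Recovery relative to input is a relative measure of occupancy, not the fraction of promoters bound. The plan is sound as it stands.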